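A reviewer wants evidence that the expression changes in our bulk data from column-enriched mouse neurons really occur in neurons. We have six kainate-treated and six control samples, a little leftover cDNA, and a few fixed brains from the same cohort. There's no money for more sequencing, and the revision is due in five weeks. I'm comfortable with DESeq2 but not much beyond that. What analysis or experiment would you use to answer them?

I'd run RNAscope on the fixed brains, backed by a contamination check of your existing data. Seeing the transcripts change inside neurons answers the reviewer directly, which more qPCR on the same cDNA cannot.

Order probes now for two or three well-expressed, strongly changed genes central to your conclusions, plus Rbfox3 or Snap25. Aim for at least three brains per group and three matched sections each, with positive and negative control probes. Image at identical settings, count signal per neuron blind in QuPath, and treat each animal as one replicate. With fewer brains, present it as localisation only. If probes are too expensive, use validated antibodies with NeuN, remembering that kainate can weaken NeuN staining.

Meanwhile, plot DESeq2 normalised counts for Snap25, Aldh1l1, Csf1r, Plp1 and Cldn5 in each sample. With adult brain, depletion cocktails leave oligodendrocytes or endothelial cells behind in some labs but not others, so check Plp1 and Cldn5 even if the astrocyte and microglial markers are low. Avoid judging purity by Gfap, which kainate induces. If contamination varies, average the scaled log counts of several markers for the contaminating cells, add that score to the design, and see whether your key results hold. If the score tracks treatment closely, the model cannot separate them and the staining must decide.

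Allow two weeks for delivery and a pilot, two for staining and counting, and one for writing. Soften the neuronal claim for any untested genes that glia or endothelial cells also express strongly.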